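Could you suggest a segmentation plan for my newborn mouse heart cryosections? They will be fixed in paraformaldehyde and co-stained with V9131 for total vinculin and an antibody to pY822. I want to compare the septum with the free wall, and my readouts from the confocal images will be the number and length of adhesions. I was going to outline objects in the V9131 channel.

Thresholding on total vinculin is standard, and it fails when the resulting mask is used to quantify pY822 in developing heart, because that signal lies mainly in cytoplasmic puncta outside the adhesions. Your readouts, however, are adhesion number and length, and V9131 marks those structures well. Acquire both regions with identical settings, use single-stain and no-primary controls to assess bleed-through and background, and apply one threshold throughout. Go ahead and segment on V9131, then compare adhesion counts per tissue area and lengths between septum and free wall within each heart.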